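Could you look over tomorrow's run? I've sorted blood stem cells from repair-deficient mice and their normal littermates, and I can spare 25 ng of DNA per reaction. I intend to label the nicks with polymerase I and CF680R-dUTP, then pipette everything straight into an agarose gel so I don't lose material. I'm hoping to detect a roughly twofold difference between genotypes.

Add a P30 gel-filtration spin between stopping and loading, even with so little DNA. Your nucleotide stock is likely to contain fluorescent impurities that land on the genomic band. Background matching your normal littermates' true signal would turn twofold into 1.5-fold.

Spin every tube, including dye-containing controls without DNA and without polymerase, and keep unspun portions of those controls to reveal your own background. The spun controls should be almost dark at the band position; otherwise, clean again. Subtract the no-polymerase signal and normalize to DNA measured after the spin before comparing genotypes.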